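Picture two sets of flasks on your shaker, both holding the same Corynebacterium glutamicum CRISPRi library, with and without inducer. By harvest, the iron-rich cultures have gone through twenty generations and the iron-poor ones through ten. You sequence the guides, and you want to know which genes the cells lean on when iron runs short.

You'll want to divide log2 fold changes by generations. But depletion can plateau, making an identical defect look twice as bad in your shorter screen. So plot one screen against the other. If it bends, estimate each strain's doublings: culture generations plus its log2 fold change. Align those across all induced samples with cyclic LOESS. Subtract culture generations, raise two to that power, multiply by the uninduced baseline, and rescale to counts. Now test the interaction, without adjusting for generations again if the scales already match. You're assuming most guides behave alike, so confirm hits individually.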